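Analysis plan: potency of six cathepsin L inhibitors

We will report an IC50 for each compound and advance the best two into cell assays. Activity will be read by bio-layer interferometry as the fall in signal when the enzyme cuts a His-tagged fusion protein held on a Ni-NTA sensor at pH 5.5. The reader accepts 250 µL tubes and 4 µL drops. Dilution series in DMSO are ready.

All rates will come from drops. At this pH, tagged substrate leaches off in a tube, which resembles uninhibited activity and distorts the IC50. In a drop, net loss essentially stops.

After loading, wash for 60 seconds in a tube, then for 30 seconds in a fresh drop with matched DMSO. Replace that drop with enzyme plus inhibitor. Take the negative slope over roughly 2 to 10 seconds, subtract the drop blank, and fit against dose. Expect level blanks, but confirm this with fully inhibited enzyme, since supporting evidence is limited.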